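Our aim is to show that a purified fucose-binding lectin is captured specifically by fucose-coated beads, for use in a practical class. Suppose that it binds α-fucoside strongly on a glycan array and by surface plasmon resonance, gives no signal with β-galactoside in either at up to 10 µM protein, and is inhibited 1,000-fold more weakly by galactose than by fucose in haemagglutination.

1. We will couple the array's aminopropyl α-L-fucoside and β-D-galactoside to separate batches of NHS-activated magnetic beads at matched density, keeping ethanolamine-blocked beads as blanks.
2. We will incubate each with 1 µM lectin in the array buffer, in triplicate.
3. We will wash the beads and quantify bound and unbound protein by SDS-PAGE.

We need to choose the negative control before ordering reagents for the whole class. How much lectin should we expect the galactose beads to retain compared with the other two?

The lectin gives no galactoside signal at up to 10 µM in two different binding assays, and the beads will see only a tenth of that concentration. For the galactose beads to capture much, something about them would have to create an interaction that both assays missed.

My first thought is avidity, since a lectin with several sites can cling to a densely coated surface through individually weak contacts. The haemagglutination result does leave room for very weak recognition of galactose. But the array already presents many sugars side by side, and it showed nothing at the higher protein concentration. Inhibition that takes a thousand times more free sugar fits with that, and gives me little reason to expect binding that survives washing.

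Next I wonder whether the chemistry changes what the lectin sees. A different linker, anomer or buffer could matter, but these are the array's own aminopropyl glycosides in the array's own buffer. The two sugars are also being coupled at matched density, so unequal loading shouldn't explain a difference between them.

That leaves sticking to the bead itself, or protein carried over in residual liquid. The earlier assays can't exclude either, but both should affect all three bead types similarly, and the ethanolamine blanks will show how large that background is. Measuring both bound and unbound protein will also reveal whether a faint band represents a meaningful share of the input.

I therefore expect the galactose beads to retain very little lectin, about as much as the blanks and far less than the fucose beads. I'm confident of that ordering, although the fraction captured on fucose will depend on bead capacity. The β-galactoside is a sound negative control, and I would order the reagents as planned.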